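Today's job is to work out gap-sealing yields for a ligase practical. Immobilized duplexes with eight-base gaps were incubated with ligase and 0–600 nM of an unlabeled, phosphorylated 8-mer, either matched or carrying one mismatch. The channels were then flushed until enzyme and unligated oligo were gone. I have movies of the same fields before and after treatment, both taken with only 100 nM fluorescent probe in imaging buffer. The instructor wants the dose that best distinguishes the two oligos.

My first question is whether an open gap behaves the same in both movies. I would doubt that if free complementary oligo were present during imaging, since a few hundred nanomolar can shorten a short probe's dwell without a designed toehold. Findings on that vary by lab, and anyone imaging such a mixture should test it by plotting inverse dwell against concentration.

But these channels were flushed before the probe went back in. The only unlabeled oligo left is covalently joined into filled gaps, where it cannot reach a probe bound elsewhere. Each site is simply open or closed, so I can use the standard blocking analysis.

1. I will align each pair of movies and list the molecules that were active beforehand. I will exclude those with so few events that later silence could be chance.

2. I will apply identical detection settings and observation times throughout. The baseline dwell still describes open gaps, so the existing exposure is suitable and I need no concentration-dependent off-rate.

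3. For every channel, I will calculate R, the number of listed molecules still active divided by the number originally active.

4. The channel without oligo gives R₀, which accounts for sites lost in handling. The filled fraction is then Y = 1 − R/R₀.

5. As a bookkeeping check, I will total the events and localizations over the listed molecules. Both should fall roughly in proportion to the number of open sites.

6. I will plot Y against incubation concentration separately for the matched and mismatched oligos, with uncertainties from the variation among fields.

7. I will recommend the dose with the largest difference between those yields, preferring the lower dose if two are indistinguishable.

My report can attribute the corrected signal loss to filled gaps. I will note that joining either end retains the oligo, so silence does not prove that both nicks were sealed.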